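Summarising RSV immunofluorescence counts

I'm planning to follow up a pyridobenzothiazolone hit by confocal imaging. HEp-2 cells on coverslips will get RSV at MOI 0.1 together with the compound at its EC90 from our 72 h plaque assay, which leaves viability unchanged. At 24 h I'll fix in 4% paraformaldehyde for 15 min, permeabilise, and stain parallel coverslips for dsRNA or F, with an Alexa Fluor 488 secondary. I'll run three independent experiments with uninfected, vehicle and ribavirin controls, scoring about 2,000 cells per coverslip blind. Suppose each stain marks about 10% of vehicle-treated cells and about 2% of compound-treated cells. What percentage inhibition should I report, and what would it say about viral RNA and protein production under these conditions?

The straightforward figure is 80% inhibition for each marker, from 100 × (1 − 2/10). About five times fewer cells contain detectable dsRNA or F after treatment.

That reading could fail if the stains were mostly background, or if the compound stripped cells from the coverslip. Your uninfected controls will reveal background, and unchanged viability at this dose makes substantial cell loss unlikely. The vehicle value is also sensible, since an MOI of 0.1 should initially infect about 9.5% of cells, with limited spread by 24 h. Counting noise is modest too: roughly 200 versus 40 positive cells per coverslip is far beyond chance.

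You might also wonder why an EC90 gives only 80%. A 72 h plaque assay depends on several rounds of infection, whereas this count mainly reflects the first, so the two need not match.

The obvious reading therefore holds. Calculate inhibition against the matched vehicle control within each experiment, then report the mean and spread of the three values as “approximately 80% fewer dsRNA-positive and F-positive cells at 24 h”. This supports reduced viral RNA and protein accumulation across the culture at a non-toxic concentration. The percentage describes the frequency of positive cells, rather than output per infected cell. Because the compound is present from inoculation, a block at either entry or RNA synthesis would lower both markers, and the result fits either mechanism.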